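Dear colleague,

When does reproducibility mislead? People who measure membrane fusion put different fluorescent probes in two sets of vesicles. Replicates agree, yet swapping the probes between sets can turn a strong signal weak, possibly in part because dye moves without fusion.

Neuroscientists ask which layer of an artificial network best resembles a hearing region of the brain. Their answer survives new listeners but changes with the scoring method. Both groups of researchers can repeat their work endlessly without varying the thing that matters.

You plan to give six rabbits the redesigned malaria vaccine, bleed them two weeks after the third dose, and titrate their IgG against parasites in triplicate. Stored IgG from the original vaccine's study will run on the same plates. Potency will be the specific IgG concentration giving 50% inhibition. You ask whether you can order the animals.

Your triplicates and your six rabbits correspond to their replicates and listeners. What stays fixed is each vaccine's cohort, so you could confidently reward or reject the redesign for a difference between batches of animals.

Please enlarge the order first. An unchanged vaccine can yield two- to threefold different potency in another rabbit cohort, although the evidence is slight and nobody knows why. Swapping labels or rescoring won't help you, and neither will sharing plates. Randomize one batch among both vaccines and negative controls, and base your verdict on those alone. Keep the stored IgG as a separate group. Failure to reproduce its own values suggests drift or damage, while reproducing them but differing from the fresh comparator suggests a cohort or lot effect.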